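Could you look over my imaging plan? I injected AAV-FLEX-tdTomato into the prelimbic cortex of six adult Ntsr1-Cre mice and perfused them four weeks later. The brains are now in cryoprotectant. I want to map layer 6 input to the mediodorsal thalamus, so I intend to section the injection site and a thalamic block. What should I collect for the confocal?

Your injection is prefrontal, where Ntsr1-Cre may miss layer 6 entirely. Labs disagree: GN220 can label relatively few layer 5a cells that densely innervate nucleus accumbens, whereas a line listed as GN209 labels mainly layer 6 corticothalamic cells plus scattered layer 5 cells. Whether founder line explains this is untested, so check your own mice.

Confirm your line and section the whole brain. Counterstain for calbindin and Ctip2, whose bands flank layer 5a, and FoxP2 for layer 6. Immunostain tdTomato, image both accumbens and thalamus, and count labeled cells before interpreting missing thalamic axons.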